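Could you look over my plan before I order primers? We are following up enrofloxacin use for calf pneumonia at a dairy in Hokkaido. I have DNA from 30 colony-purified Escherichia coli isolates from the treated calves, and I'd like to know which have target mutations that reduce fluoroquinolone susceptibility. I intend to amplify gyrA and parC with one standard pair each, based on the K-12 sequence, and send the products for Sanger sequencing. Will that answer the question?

Yes, order those two pairs. Reference-based primers give misleading wild-type reads when isolates carry a divergent second copy of the target with the mutation in it. That happens in Mycoplasma bovirhinis from calves, where parC′ needs its own reaction. Your isolates are E. coli, whose extensively sequenced chromosome normally has one conserved gyrA and one conserved parC, so you have no reason to hunt for homologs or add a third pair.

Run both reactions on each isolate, with a wild-type control and a no-template control. Sequence both strands, translate the reads and align them to K-12. Look especially at GyrA Ser83 and Asp87, and at ParC Ser80 and Glu84. A single GyrA substitution usually lowers susceptibility modestly, while two GyrA changes with a ParC change usually mean high-level resistance. You can take a clean wild-type parC read at face value.

If you also want to report how susceptible each isolate is, measure minimum inhibitory concentrations as usual, since efflux and plasmid-borne genes such as qnr contribute too.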